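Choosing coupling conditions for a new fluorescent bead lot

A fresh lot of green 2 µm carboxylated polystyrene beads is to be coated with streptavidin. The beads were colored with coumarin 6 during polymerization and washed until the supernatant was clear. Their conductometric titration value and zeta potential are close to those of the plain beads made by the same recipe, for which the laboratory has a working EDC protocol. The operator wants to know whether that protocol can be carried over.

Use the existing protocol, scaling the activation reagents from the titration value as you normally would.

Carrying conditions over becomes unsafe when beads are loaded with nanocrystals such as oleate-capped quantum dots. Those particles gather at the surface and probably block carboxyls, while their ligands appear to add titratable groups. Titration then looks reassuring even though much of the coupling capacity has gone.

This lot gets its color from coumarin 6, a small molecular dye with no carboxyl group. It contains neither nanocrystals to cover the surface nor oleate ligands to inflate the count, so its fluorescence is no reason to add a separate capacity assay.

1. Wash the required mass of beads into MES at pH 5 and disperse them fully. Keep Tris, glycine and other competing amines out of the buffers until coupling is finished.
2. Multiply bead mass in mg by the titration value in nmol/mg to obtain nmol of carboxyls. Add freshly dissolved EDC and sulfo-NHS at your established excess over this amount.
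3. Mix for the usual activation time, then pellet the beads and remove the spent reagents.
4. Resuspend promptly in your coupling buffer and add the amount of streptavidin per mg that works on the plain beads. Incubate with gentle mixing for the usual time, away from light.
5. Quench with ethanolamine or Tris, wash away free protein and transfer the beads to storage buffer.
6. Apply your normal acceptance test, such as binding of a labeled biotin whose signal is distinct from the green dye.

As with any bead, far fewer protein molecules will attach than there are titrated carboxyls. If binding is unexpectedly weak, look first for hydrolyzed EDC, a delay after activation or clumped beads.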